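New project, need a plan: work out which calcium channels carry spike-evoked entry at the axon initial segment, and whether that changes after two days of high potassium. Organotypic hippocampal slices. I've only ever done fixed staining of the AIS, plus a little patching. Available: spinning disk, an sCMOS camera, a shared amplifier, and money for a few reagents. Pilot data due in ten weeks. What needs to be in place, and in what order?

I'd patch CA1 pyramidal cells, fill them with calcium dye and a red marker, and image the proximal axon during evoked spikes. For ten weeks, aim for a reliable signal, two blockers and a preliminary high-potassium comparison.

In week one, secure slices, animal approval and amplifier time. Confirm that the microscope accommodates a manipulator, warm perfusion, camera triggering and ideally a 60x dipping objective. Start weekly cultures from P6 to P8 pups, for use after 10 to 14 days. Order Fluo-5F, Alexa 594, biocytin, nickel, nimodipine and synaptic blockers.

Spend weeks two to four patching, with an experienced colleague's help, since this is your main risk. Use potassium gluconate internal with 200 µM Fluo-5F, 30 µM Alexa, 0.2% biocytin and no EGTA. Load for 20 minutes, then image single spikes and five at 50 Hz, cropped to reach 100 to 200 frames per second. Average about ten trials and measure ΔG/R. Require 20 minutes of stable responses before trying drugs. If the disk is too dim, use widefield. If patching stalls, try sparse GCaMP with field stimulation.

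In weeks five and six, test 50 to 100 µM nickel for T/R-type and 10 µM nimodipine for L-type contributions, with synaptic transmission blocked and time-matched vehicle controls. Conotoxin GVIA and agatoxin IVA come next if affordable. Residual signal may reflect stores or entry through sodium channels.

Monitor spike shape, since blockers can shrink the spike or widen it by reducing BK potassium channel activation, changing entry through other channels. This varies between preparations and may not hold at your AIS. If calcium rises or spikes widen, retest with BK already blocked by 1 µM iberiotoxin. Somatic recordings can miss local changes, so report drug-sensitive fractions for the pilot, and plan AIS voltage imaging with each blocker before ranking channels.

In weeks seven to nine, compare sister slices after 48 hours with 10 mM added KCl or NaCl, using your most informative blocker. Record blind in normal ACSF, at matched membrane potential and time after washout. Aim for six to eight cells per group across three preparations, one per slice, leaving week ten for analysis.

Use your staining skills early to check that treated slices survive and whether the AIS moves. Stain recorded cells for ankyrin-G too, because relocation could otherwise look like a change in channels.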